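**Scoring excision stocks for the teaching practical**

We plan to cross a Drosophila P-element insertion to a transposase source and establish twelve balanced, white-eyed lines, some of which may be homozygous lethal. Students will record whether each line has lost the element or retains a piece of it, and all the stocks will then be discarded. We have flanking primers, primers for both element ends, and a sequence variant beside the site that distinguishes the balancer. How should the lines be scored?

A clean insertion site can mislead when it is used to decide why a line dies. A lethal excision with no transposon remnant can still be an allele of the targeted gene, so that decision needs a cross to a spanning deficiency. This practical asks only whether the element has left, and a local PCR and sequence read answer that.

1. Extract DNA from each line and from the parental insertion stock. The parent provides a positive control for the element.
2. Pair each element-end primer with its flanking primer. White eyes show only that the marker no longer works, and these reactions detect retained ends.
3. Amplify across the site with both flanking primers and sequence the product, because a gel cannot reveal a remnant of a few bases.
4. For heterozygotes, use the nearby variant to confirm that you have read the excision chromosome. The balancer also yields an empty-site product.

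Score the element as gone wherever the excision chromosome reads through without P-element sequence, and finish the exercise there.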